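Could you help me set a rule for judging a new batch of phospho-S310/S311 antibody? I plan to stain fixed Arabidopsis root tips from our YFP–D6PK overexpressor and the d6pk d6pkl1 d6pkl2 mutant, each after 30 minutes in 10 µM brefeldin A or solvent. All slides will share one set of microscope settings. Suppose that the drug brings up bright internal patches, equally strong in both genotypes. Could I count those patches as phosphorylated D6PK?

No, you should score them as background. The deciding fact is their equal brightness in the triple mutant, which lacks D6PK and the relatives that share its epitope.

There are odd-looking results that you should tolerate with this antibody. In roots overexpressing YFP–D6PK, it leaves untreated wild-type protein unstained at the plasma membrane, stains the SSDD aspartate mimic there, and stains internalized wild type after brefeldin A. Rejecting a batch for that pattern would be a mistake. However, the internal signal counts only when the treated knockout gains none. Yours would appear without any target, so the ordinary reading of a knockout control applies, whatever is producing the patches.

My plan would be as follows.

1. Exclude the run from phosphorylation measurements, even if the patches overlap YFP.
2. Titrate the primary antibody, review the blocking, and include a slide with secondary antibody alone.
3. Repeat both treatments in both genotypes with matched imaging.

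Put the batch into use only once it gives a phosphatase-sensitive band on blots and internal staining that follows YFP and is absent from the treated mutant.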